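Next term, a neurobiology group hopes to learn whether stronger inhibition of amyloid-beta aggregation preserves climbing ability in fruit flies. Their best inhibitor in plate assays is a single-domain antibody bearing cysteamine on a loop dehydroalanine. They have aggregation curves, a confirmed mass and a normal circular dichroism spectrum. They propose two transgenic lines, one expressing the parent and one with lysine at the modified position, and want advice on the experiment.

**1. What could a quick comparison of those lines get wrong?**

If the flies climbed equally well, the group might conclude that stronger inhibition is useless when neither line ever made a stronger inhibitor. Thiol addition to dehydroalanine produces D and L residues, whereas flies translate only L. The advantage could reside in the D form or in a subtly altered loop, and their existing measurements exclude neither. The lysine antibody might even be worse than the parent. This warning rests on very little evidence, with no established cause, so their own protein needs testing.

**2. What must happen before they order the flies?**

Above all, they should titrate purified parent, adduct, lysine antibody and chemically treated lysine antibody together. The treated sample separates an effect of the procedure from an effect of the residue.

They should also move the adduct to nearby sites to see whether charge alone suffices, and verify that treated parent keeps its mass, excluding additions at native disulfides. Unseeded fits will give k₊kₙ and k₊k₂, the elongation constant multiplied by the primary and secondary nucleation constants. Roughly 30% preformed seeds will isolate elongation. The lysine line represents the hit only if dose response and mechanism both agree.

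**3. How can they proceed without that agreement?**

They need a design that administers modified protein. For small batches, they can incubate reduced, desalted cysteine precursor at 75–100 μM with 500 equivalents of 2,5-dibromohexanediamide at pH 8 and 37°C for five hours. Cysteamine at 500–1,000 equivalents then needs about an hour if the site is exposed. LC-MS should determine the endpoints, and scaled preparations need fresh activity measurements because epimers weigh the same.

For more potency, they can try related thiols such as dimethylated cysteamine. To explore the cause, they could make the L-only counterpart by treating the precursor with 2-bromoethylamine, although this control is still only a proposal.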